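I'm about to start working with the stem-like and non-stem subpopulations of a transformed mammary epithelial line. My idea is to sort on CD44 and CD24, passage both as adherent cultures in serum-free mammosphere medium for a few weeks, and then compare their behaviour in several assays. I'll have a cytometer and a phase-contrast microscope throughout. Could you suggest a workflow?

What stands out is that your cells will be adherent in a medium meant for spheres. Under those conditions, sorted HMLER non-stem cells die, and the stem-like culture becomes mixed with epithelial cells within a fortnight. Complete medium with serum maintains both for roughly a month. This isn't established for other lines, and results vary between labs, so build in a check.

Sort to high purity; above 99.5% works. Grow each fraction attached for 14 days in your proposed medium and in DMEM:F12 (1:1) containing 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin. Judge survival, appearance and CD44/CD24 against the fresh sort. You want mesenchymal, CD24-low stem-like cells and epithelial, CD24-high non-stem cells.

Restain on each assay day, gating with the parental line. Should the stem-like culture gain CD24, examine the medium before re-sorting. If neither medium holds both fractions, run your assays soon after sorting. Otherwise, make the serum-containing recipe your default and adopt it once both come through alive and distinct.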